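Dear Tomas,

To measure the vigour of an animal's neutrophils, immunologists stimulate its blood and record the light given off. Several mammals peak within fifteen minutes, but horses take nearly an hour, and nobody knows why. Stop at the usual time and the horse seems a poor responder. Any time allowance taken from a fast species can misjudge a slow one in this way.

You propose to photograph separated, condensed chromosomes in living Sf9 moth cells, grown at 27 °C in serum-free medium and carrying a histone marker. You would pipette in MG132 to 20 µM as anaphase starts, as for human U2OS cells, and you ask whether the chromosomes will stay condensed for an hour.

Your time allowance comes from U2OS, and Sf9 could be your horse. I can't say that it is, but Drosophila S2 cells give grounds for suspicion. They need MG132 about 30–60 minutes before onset, probably because they absorb it slowly. If yours also lag, their chromosomes will decondense normally and you may abandon a usable drug. Longer recording alone cannot help, because the cell ends anaphase regardless.

Run a pilot to find their lead time. Mark many metaphase cells, dose them together at 20 µM, and photograph each every five minutes for two hours or more. Plot outcome against time from dosing to onset. Any usable window should fall between the early cells that exit and those that stall in metaphase. Select from that window in future, and dose at onset only if it lies near zero.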